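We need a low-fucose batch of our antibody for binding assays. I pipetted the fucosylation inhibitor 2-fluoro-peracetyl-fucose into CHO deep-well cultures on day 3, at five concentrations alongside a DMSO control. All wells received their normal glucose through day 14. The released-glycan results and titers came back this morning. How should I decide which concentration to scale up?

Use the data as they stand. Precursors such as plain L-fucose can seem inert on top of full glucose and need retesting as a substantial fraction of the sugar feed. That benefit varies between labs and could reflect ratio, dose or timing, so check it side by side if you ever feed them. Your compound is an enzyme inhibitor, for which bolus dosing is appropriate. Plot afucosylation and titer against concentration, compare with DMSO, and choose the lowest concentration that meets your target at acceptable yield. Then verify it at scale.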